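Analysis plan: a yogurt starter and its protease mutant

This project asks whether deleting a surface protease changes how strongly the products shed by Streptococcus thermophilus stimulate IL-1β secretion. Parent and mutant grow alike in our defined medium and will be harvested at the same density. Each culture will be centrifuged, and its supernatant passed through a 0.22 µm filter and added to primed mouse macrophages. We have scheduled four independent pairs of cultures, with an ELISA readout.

Compare the two strains directly at equal volumes of filtrate, pairing the results by run.

Equal input can mislead when macrophages receive the bacteria themselves. A mutant may then be internalized more readily, notably once opsonized, so that numbers compensate for feebler stimulation. That design calls for measuring ingestion and IL-1β with and without opsonization. Because secretion need not follow ingestion, and opsonization can curb it, the design also requires matched loads or a confirmed uptake block in each strain. Here the filter removes the bacteria, leaving none to internalize, and the ordinary analysis applies.

1. Record each culture's density at harvest, and process each pair together with the same type of filter.
2. Prepare the same twofold dilution series of both filtrates in unused bacterial medium, so that all wells receive an equal total volume.
3. Treat macrophages seeded and primed as one batch. Include unused medium as the background control and a known IL-1β inducer as the positive control.
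4. Collect all samples at the same time, and check macrophage viability and medium pH, since spent cultures can be acidic.
5. Assay each pair on one ELISA plate. Dilute and repeat any sample above the standard range.
6. Average replicate wells, subtract background, and calculate the area under each dilution curve. The independent culture pair is the unit of replication.
7. Subtract the parent's area from the mutant's within each run. Report the mean difference with its 95% confidence interval, and show the individual curves.

A reproducible difference will mean that the deletion alters the stimulating activity of the shed material, although it will not identify the molecule responsible. Similar curves will be reported as no detectable change across these dilutions, with the interval showing how large an effect could have been missed.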